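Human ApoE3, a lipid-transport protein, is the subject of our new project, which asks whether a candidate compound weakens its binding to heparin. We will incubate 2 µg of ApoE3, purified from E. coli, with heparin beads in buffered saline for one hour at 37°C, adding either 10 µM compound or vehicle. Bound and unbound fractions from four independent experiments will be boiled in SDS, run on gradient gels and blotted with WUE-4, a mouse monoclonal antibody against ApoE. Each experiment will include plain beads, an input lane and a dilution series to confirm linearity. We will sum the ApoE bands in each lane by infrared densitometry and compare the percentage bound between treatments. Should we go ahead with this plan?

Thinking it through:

WUE-4 recognises a region of ApoE close to its main heparin-binding site, so my first thought is that heparin or the compound might hide the epitope in one fraction. That could matter in a native assay. Here, though, boiling in SDS disrupts noncovalent complexes, the heparin stays largely on the beads, and electrophoresis separates a small compound from the protein. The antibody should meet equivalent denatured ApoE from both fractions. With purified protein and no capture antibody, there are also no immunoglobulin bands for the secondary to pick up.

ApoE3 has a single cysteine and can form disulfide-linked dimers, which survive SDS unless a reducing agent is present. Dimers may bind heparin more avidly, so counting only the monomer could undercount the bound fraction. Summing the bands avoids that omission. Some difference in transfer efficiency between the forms could shift the absolute percentage, but both treatments start from the same protein, and a real loss of binding would still move signal from bound to unbound.

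The protein also self-associates and sticks to surfaces when free of lipid. If it aggregated at 37°C, it could sediment with the beads and look bound. Plain beads reveal that background, while the input lane shows whether substantial material has gone missing. As for stoichiometry, 2 µg of a 34 kDa protein is about 60 picomoles, whereas even 100 µL of 10 µM compound contains 1,000 picomoles, so the protein is unlikely to exhaust the compound at ordinary volumes.

Finally, micrograms of protein can saturate a blot, which would compress the stronger fraction and mask a change. The dilution series tests exactly this, and infrared detection has a wide linear range. Taking the percentage within each experiment also cancels most variation between blots, leaving four independent comparisons with vehicle.

None of these concerns survives the controls already included, and I am fairly confident the assay will reveal any substantial weakening of heparin binding. Go ahead with the plan as written.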